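Anyone enriching sample-specific DNA by subtractive hybridization would assume that a longer first annealing is better. Enrichment does improve, but the single strands needed for the second annealing run low, and no library may form. Driving one step hard can remove what the final product needs.

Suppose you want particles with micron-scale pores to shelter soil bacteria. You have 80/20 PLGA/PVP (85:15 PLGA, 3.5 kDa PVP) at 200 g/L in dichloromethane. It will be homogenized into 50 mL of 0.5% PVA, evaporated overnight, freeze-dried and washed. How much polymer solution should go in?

Volume sets a step that is tempting to maximise, hardening speed, and such steps often have an optimum.

| Hybridization | Particles |
|---|---|
| Longest annealing | Least oil, fastest hardening |
| Better enrichment | PVP presumably retained |
| Too few strands left | Possibly too little time for PVP domains to grow |

Only the pattern is shared, but staying below dichloromethane saturation, roughly 1–1.5% v/v, would indeed leave pores too fine for bacteria.

The useful window lies somewhat above saturation. Pores are submicron at 1% oil to water, micron-scale at 2–2.5%, and small or absent from 3%. Start with 1.0 mL. Because the evidence covers one formulation, also make batches with 0.75, 1.25 and 1.5 mL, and choose by SEM.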